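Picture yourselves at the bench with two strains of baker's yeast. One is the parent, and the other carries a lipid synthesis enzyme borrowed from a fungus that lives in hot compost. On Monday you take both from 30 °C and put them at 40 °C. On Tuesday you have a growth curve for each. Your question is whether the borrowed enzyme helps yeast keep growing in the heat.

Even if those curves overlap, you cannot dismiss the enzyme, because its benefit may take more than a day or two to surface. We suspect, without proof, that the cells initially live on machinery they built in cooler conditions.

So keep them dividing. On Tuesday, note each replicate's OD600, dilute it to 0.1 in fresh broth, and put it back at 40 °C. Do that every 24 hours for roughly seven passages. Graph the daily densities, and let the graph tell you when both strains have settled. Those settled densities are the ones you compare.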